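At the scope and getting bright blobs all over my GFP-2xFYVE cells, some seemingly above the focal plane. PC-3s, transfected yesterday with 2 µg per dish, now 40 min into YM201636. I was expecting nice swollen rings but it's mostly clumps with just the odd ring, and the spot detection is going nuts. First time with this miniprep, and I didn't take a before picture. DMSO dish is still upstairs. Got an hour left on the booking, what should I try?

My best bet is overexpression, since high GFP-2xFYVE clusters endosomes into bright clumps. Find the dimmest flat, well-spread cells, raise the exposure and look for rings there. Leave spot detection for later, as it handles rings poorly anyway.

First, spend two minutes focusing up through the blobs in transmitted light. Clumps inside spread cells point to expression. Rounded or blebbing green bodies above the monolayer are dying cells or debris from the transfection, possibly from endotoxin in the miniprep. Crystals floating or over bare glass would suggest YM201636, which can precipitate with leftover transfection reagent, lowering the dose. For debris or crystals, wash gently at least three times with warm, drug-free complete medium, then add fresh drug promptly, because the effect reverses on washout.

Check untransfected neighbours for clear vacuoles too. If they have them, at least some drug is active. If not, 40 minutes may just be early.

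Then fetch the DMSO dish. The same clumps there implicate the transfection, while particles outside cells only in the drug dish favour precipitate. Wash the DMSO dish the same way, take control stacks, mark five to ten dim cells, add YM201636 diluted in fresh medium (around 1 µM, or your usual dose) and image every two minutes for the remaining time. That gives you your before and after.

Next time, try 0.25, 0.5 and 1 µg of endotoxin-free DNA with the reagent scaled to match, change the medium after four to six hours, and image at 16 to 20 hours, washing just before dosing.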